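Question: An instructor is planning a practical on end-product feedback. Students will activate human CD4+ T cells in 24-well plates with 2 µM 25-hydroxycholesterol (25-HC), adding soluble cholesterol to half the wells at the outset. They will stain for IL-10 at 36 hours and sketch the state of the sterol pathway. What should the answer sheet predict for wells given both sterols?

Model answer: The students will infer the state of a pathway from an outcome downstream of it. When an additive reverses an inhibitor's effect, it may have replaced something missing or ended the inhibition itself, and the outcome cannot say which.

IL-10 should fall with 25-HC and recover with cholesterol. Students will be tempted to draw synthesis switched off, with imported cholesterol curing a shortage, which overstates what the stain shows.

The sheet should predict that SREBP-2 target transcripts recover along with IL-10. This is an unexplained property of these cultures, and cannot be deduced from feedback. Before interpreting the rescue, students should measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in one donor's cells given vehicle, each sterol and both. With expression restored, full marks go to those who say that cholesterol supply, resumed synthesis and neutralisation of 25-HC all remain possible.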